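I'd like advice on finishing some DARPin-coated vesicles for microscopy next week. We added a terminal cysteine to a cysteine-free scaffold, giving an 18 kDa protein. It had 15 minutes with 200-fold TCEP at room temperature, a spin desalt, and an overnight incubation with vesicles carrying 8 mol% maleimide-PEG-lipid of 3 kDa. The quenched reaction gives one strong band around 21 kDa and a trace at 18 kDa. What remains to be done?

Only cleanup and a binding check remain. Those conditions can cause trouble in proteins with an internal disulfide, such as nanobodies, where TCEP may release extra thiols that each pick up a lipid. Your scaffold has no disulfide, so the added cysteine is the sole thiol available. The gel agrees, since (21 − 18) / 3 gives one lipid per protein.

Keep the recipe as it is. Remove the residual free DARPin, compare staining of cells with and without the receptor, and confirm that excess free DARPin competes. Then proceed to imaging.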